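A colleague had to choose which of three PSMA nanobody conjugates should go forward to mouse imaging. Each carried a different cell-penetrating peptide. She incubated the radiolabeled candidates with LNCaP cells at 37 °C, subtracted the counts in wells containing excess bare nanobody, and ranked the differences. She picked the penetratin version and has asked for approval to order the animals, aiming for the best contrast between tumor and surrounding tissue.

The order should wait, because this ranking may reward displaceable stickiness. Bare nanobody can compete away some of a peptide conjugate's binding to cells that lack the target. A large difference could thus include binding that would also occur in surrounding tissue. Since that contribution can vary by peptide, the winner could change.

She should repeat the assay on LNCaP and PSMA-negative cells, preferably a matched knockout, giving every candidate blocked and unblocked wells on both. Cell amounts, concentrations and incubation must match. She should include the peptide-free tracer as a clean reference and use a cold acid wash to distinguish surface from internalized activity.

For each candidate, working in percent of added activity, she should take the reduction on LNCaP and deduct the reduction on negative cells. Dividing by total LNCaP binding gives the specific fraction. She can then rank on both amount and fraction, with all four errors propagated. Higher blocked binding on LNCaP calls for blocker titration on both lines and makes the estimate approximate.

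The correction has narrow support and no validation, so close scores should not decide the animal work.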